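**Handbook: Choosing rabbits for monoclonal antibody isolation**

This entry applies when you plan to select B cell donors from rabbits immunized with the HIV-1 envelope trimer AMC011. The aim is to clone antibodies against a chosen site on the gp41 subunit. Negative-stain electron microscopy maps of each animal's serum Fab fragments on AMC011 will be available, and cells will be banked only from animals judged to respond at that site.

A shortlist drawn straight from these maps risks discarding useful donors. In AMC011-immunized rabbits, the related AMC009 trimer exposes gp41 responses that go unseen on AMC011, with a sizable minority of animals gaining responses.

1. Map every rabbit individually on AMC009 as well before excluding any. A spot check can pass over the very animals whose status would change.
2. Allow twice the usual Fab and imaging, so that both maps are ready before cell collection. Each complex takes 15 µg of trimer and 1 mg of Fab, incubated overnight and then purified by size-exclusion chromatography.
3. Retain the AMC011 results. AMC009 overlooks some gp41 responses, along with responses on the gp120 subunit, so it cannot serve alone.
4. Credit each rabbit with every site seen on either trimer. There is no guarantee that two probes find everything, so treat this as a minimum and enter blanks as "not detected with these probes."
5. Bank cells from every rabbit that shows the chosen site on either map, since one clear positive is enough to identify a responder.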